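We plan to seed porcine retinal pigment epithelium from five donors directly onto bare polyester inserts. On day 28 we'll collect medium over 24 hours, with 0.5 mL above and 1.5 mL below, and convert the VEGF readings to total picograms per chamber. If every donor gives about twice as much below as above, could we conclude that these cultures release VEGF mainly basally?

Unequal volumes are the obvious objection, but converting to total amounts deals with that.

You are also judging cells by what turns up beyond their support, which can mislead if an added layer intercepts the product or sampling ends too soon. In comparisons of coatings, four-hour VEGF ratios can look flat or reversed despite correct polarity, possibly through trapping in the coating or missed apical clearance. That is why coatings are better ranked by localization of a marker such as BEST1.

Those explanations require an applied coating or a brief collection, however, and you have bare membranes and a full day. Run the assay as planned, calculate basal over apical picograms for each donor, and report the mean and spread. Provided resistance confirms an intact barrier, since a leak alone would put more VEGF in the larger chamber, a consistent ratio near two would support your conclusion that net VEGF release over 24 hours is mainly basal.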